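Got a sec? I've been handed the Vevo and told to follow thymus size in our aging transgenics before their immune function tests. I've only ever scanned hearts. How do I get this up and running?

Sure, and you're most of the way there, because the thymus sits just in front of the aortic arch, behind the upper sternum. Learn on a few 4 to 8 week olds, where it's big and obvious, before trying old mice.

- Use your cardiac probe, ideally around 40 MHz, or 30 MHz for heavy mice. Start in B-mode at 10 to 12 mm depth to get oriented, then tighten to 6 to 8 mm, with the focus on the gland at roughly 4 to 6 mm below the skin.
- Prepare as for an echo, supine and warmed under 1.5 to 2% isoflurane, but depilate up to the neck and extend it slightly.
- Find the arch in transverse view and move toward the head. Look for two fairly dark, finely speckled lobes in front of the great vessels, using color Doppler to exclude the vessels themselves.
- If the sternum shadows it, angle in from beside the bone or down from the sternal notch, with plenty of gel and little pressure.
- With a 3D motor, sweep the visible gland in 0.1 to 0.2 mm steps with respiratory gating, and trace the volume in Vevo LAB. Treat it as an index, since you may see only the upper part. Otherwise, record the largest transverse area and a sagittal length at consistent landmarks.

The hard part is that an old thymus is small and blends into mediastinal fat, which is usually brighter. Before the study, scan six to ten mice already due for culling, covering a range of sizes. Scan each twice with repositioning, then compare with trimmed thymus weight and cell count. That tells you whether you're tracing the right thing and how small a change you can trust. If the borders remain guesswork, use MRI.

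Save one preset, get a baseline before any induction, and rescan every two to four weeks, tracing blind to genotype. Allow about 15 minutes per mouse once practiced. Check that your animal protocol covers repeated anesthesia, and finish about a week before the immune tests so the mice recover from the stress.

If yours is an inducible epithelial Myc line, perhaps only a third will regrow despite good reporter expression, so check that the cohort is at least triple the number of responders needed. Set a cutoff from your calibration and classify every transgenic at that last scan. Analyze enlarged, unenlarged and control mice separately, since pooling can hide a benefit.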